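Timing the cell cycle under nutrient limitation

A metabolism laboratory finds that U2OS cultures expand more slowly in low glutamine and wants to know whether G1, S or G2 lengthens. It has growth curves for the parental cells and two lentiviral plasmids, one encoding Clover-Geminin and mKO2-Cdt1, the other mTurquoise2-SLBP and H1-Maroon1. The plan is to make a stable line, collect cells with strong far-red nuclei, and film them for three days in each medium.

Phase durations come from the rise and fall of fluorescent proteins in individual nuclei, so they describe the engineered cell, including any burden its reporters impose. Stable lentiviral expression of the histone fusion H1-Maroon1 can impair U2OS proliferation. Sorting for it risks a line that is slow before any glutamine is withdrawn. In this reporter set, FUCCI-4, the histone shows mitotic condensation, and the other three colors suffice for G1, S and G2.

The most important step is therefore to delete H1-Maroon1 before packaging. Confirm the EcoRI sites on the SLBP plasmid map, digest, gel-purify the backbone, religate and sequence the junction.

Because the remaining signals all oscillate, insert SV40-driven resistance cassettes at the MluI sites, using neomycin for the SLBP vector and hygromycin for its partner. Package separately, transduce with both, and select for four to seven days. Begin near 200 µg/mL G418 and 150 µg/mL hygromycin, adjusted by kill curves.

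Sort an asynchronous culture at least 48 hours after splitting. Plot Geminin against SLBP, color by Cdt1, and collect along the cycling trajectory. G1 cells show low Geminin, moderate SLBP and modest Cdt1. Geminin is intermediate in S and peaks in G2, while SLBP declines toward mitosis. Exclude the Geminin-low cells brightest for both Cdt1 and SLBP, which are often quiescent or senescent. Low Ki67, high p21 and enlarged nuclei in a parallel culture locate this boundary.

Freeze stocks early, and replace cultures within a month with thawed, re-sorted cells. Segment nuclei on the three merged channels, subtract background from a perinuclear ring, and inspect tracks at divisions.

Before varying glutamine, compare growth with parental cells, check the gates against DNA content and record a full-length pilot. Evidence for the histone effect is thin and its size is uncertain, so anyone who needs a chromatin marker should compare lines with and without it.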